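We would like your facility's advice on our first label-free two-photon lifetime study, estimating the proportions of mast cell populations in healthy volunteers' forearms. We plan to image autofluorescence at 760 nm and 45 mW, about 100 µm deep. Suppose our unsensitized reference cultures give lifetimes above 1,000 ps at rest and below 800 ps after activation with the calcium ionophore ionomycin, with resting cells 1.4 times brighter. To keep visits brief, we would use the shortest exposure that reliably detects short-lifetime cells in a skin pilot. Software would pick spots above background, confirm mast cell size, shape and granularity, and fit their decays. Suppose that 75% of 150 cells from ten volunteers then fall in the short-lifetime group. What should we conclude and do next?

Read against the cultures, the result would mean that three quarters of mast cells in healthy skin are activated, which is surprising for a normally quiet population. Chance is a poor explanation, even allowing for clustering within ten volunteers. Activation by the laser is conceivable at 45 mW, but attenuation at depth and brief exposure make it a weaker first suspect.

Detection bias initially seems excluded. Resting cells are 1.4 times brighter, so an exposure that finds short-lifetime cells should find resting ones more easily. However, that ordering comes from pure, unsensitized cultures, acutely stimulated and viewed against clear medium. Skin mast cells carry IgE, mature in different surroundings and sit among fluorescent elastin and collagen. Nothing establishes that the short-lifetime objects there are the dim ones.

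They could well be the brightest. Melanin is known to be readily excited at 760 nm and to decay very quickly, and dermal macrophages containing it can be granular and similar in size to mast cells. Morphology may not reject them. Whether the bright objects are macrophages or real mast cells, an exposure just sufficient to detect them could leave resting cells below threshold. The software would never assess those cells, and the pilot would appear successful because it was judged only on the short-lifetime group.

The supportable conclusion is therefore that 75% of the detected objects have short lifetimes. Selective detection is a serious risk, though unproven, and the figure probably overstates activation.

The next step is to image the same fields in a few volunteers with many accumulated frames at unchanged power, then analyse progressively longer sums. If additional long-lifetime cells emerge while the original cells keep their lifetimes, the short exposure was distorting the count. The study exposure should be set where the counts of both groups level off. Because a stable count still cannot establish identity, imaged cells should also be matched to tryptase staining in a small biopsy or fresh surgical skin sample. Population proportions should remain unreported until that work is done.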